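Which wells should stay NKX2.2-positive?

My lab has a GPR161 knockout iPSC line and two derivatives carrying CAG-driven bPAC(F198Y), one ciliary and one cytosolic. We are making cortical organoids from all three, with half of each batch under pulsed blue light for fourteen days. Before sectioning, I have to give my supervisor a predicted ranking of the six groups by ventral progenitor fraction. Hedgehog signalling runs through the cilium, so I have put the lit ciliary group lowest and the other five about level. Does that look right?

Best answer: Move the lit cytosolic group to the bottom too. Rank by cyclase activity first and location second. The parental knockout should be most ventral, lit or dark. The dark bPAC lines should be similar or somewhat lower, since some activity can persist without light. Both lit bPAC lines should be lowest.

Your ranking follows the ciliary specificity described in zebrafish and cultured cells. In these organoids, though, prolonged cAMP elevation suppresses ventralisation whether it comes from the cilium, the cytosol or forskolin. Sustained production may overwhelm compartmentalisation, although that explanation is untested.

Pilot continuous 500 nM forskolin on the parent. If it restores dorsal identity, plan for cytosolic bPAC to do the same. Then calculate the dark minus lit ventral fraction for each construct, and compare those changes through a construct-by-light interaction with a confidence interval.

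The evidence is limited, so do not assume equal potency or complete loss of ventral cells. Measure the size yourself. To look for ciliary specificity, reduce light or expression and measure cAMP in both compartments.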